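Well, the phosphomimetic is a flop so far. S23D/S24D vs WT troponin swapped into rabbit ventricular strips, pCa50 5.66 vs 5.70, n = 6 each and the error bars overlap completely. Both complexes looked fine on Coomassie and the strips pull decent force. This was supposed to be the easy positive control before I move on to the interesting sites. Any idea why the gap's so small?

My bet is incomplete exchange, since troponin penetrates strips slowly and I'd expect a gap of 0.1 to 0.2 pCa. Neither clean protein nor good force shows that it went in.

1. Measure replacement in the strips you tested, using a tag shift if available, and aim for at least 70% in both groups. If it's low, use well-skinned strips under 150 µm, or myocytes, overnight at 4 °C with 1 to 2 mg/ml complex.
2. Run Phos-tag on the WT strips, because phosphorylated troponin I would pull them towards the mimetic. Kinases in freshly skinned tissue may phosphorylate it during exchange, even at 4 °C. If it's high despite good replacement, exchange without ATP, or treat both groups with lambda phosphatase just before measuring, which also dephosphorylates MyBP-C and other proteins.
3. If both pass, scatter may be hiding the shift, so pair strips by heart and day at matched sarcomere length.

PKA treatment of WT strips makes a good fallback positive control, provided their phosphorylation starts low.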